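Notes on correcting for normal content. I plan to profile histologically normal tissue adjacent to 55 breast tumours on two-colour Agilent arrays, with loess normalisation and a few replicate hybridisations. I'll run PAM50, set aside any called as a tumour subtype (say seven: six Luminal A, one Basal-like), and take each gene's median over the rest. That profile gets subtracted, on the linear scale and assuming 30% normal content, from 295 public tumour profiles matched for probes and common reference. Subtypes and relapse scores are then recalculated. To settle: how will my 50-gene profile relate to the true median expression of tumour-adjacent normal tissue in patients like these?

I picture a cell in a duct beside the tumour. Its blood supply is cut during surgery, it cools while the specimen waits for pathology, and eventually it is frozen or stabilised. Within minutes it starts making stress transcripts such as FOS. Is it still normal when I measure it? For these 50 genes, I think it largely is. They mostly report lineage, hormone signalling and proliferation, and a resting cell will neither change lineage nor start dividing during a routine wait. A responsive transcript such as MYC could move, but broad distortion would need long delays or degraded RNA.

Next, my cell's sample might be called Luminal A, perhaps simply because it is rich in epithelium, and be discarded. Could that skew my reference? Removing seven of 55 moves the median from the 28th value to, at worst, midway between the 24th and 25th, or the equivalent above. For a bell-shaped distribution, that is roughly 0.16 standard deviations, and only if all seven lie on one side. With a spread of one log2 unit, I get a shift of roughly 12% at most, in a profile I then weight by 0.3. That could tip a borderline tumour or matter where subtraction leaves almost nothing, but widespread reclassification would need much more.

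I therefore expect my profile to sit close to the true median for tumour-adjacent normal tissue, expressed against the common reference, with at most a slight lowering of luminal genes from the exclusions. I can use the median of the 48 as planned.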